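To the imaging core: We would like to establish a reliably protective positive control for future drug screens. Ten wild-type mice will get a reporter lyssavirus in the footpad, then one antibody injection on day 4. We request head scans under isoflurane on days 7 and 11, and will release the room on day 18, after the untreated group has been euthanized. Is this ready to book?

Thanks for the details. I notice that observation stops while much of a one-off treatment may still be circulating. An infection that is only being held back can regain ground as that pressure eases, so early health says little about the ending.

If your antibody's half-life is 13 days, about half remains when you give up the room. Virus may still be replicating in the foot behind a dark head scan. You could certify a regimen as protective when its recipients would later die, and then judge every drug against it.

A lone dose can simply defer disease in wild-type mice. Surges can occur 14 to 21 days after dosing, which means your days 18 to 25, and deaths can come in the third month. Not every lab sees this, so please check before adopting the control.

Rebook for about four months, with foot, spine and brain scans throughout and quantitative RT-PCR on survivors at the end. Include every dosing day that the screens will use. Expect earlier to be better, but as there is a hint of exceptions, qualify each on its own long-term survival.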